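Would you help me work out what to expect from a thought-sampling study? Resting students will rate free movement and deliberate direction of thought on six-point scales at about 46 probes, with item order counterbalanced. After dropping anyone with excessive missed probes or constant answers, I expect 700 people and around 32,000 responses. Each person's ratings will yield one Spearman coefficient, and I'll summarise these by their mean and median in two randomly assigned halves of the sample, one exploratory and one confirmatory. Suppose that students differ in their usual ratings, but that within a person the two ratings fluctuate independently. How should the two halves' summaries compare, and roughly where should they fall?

Each of your coefficients responds only to whether a person's higher-than-usual freeness ratings coincide with their higher-than-usual directedness ratings. Because the ranking is done within that person, differences in usual ratings drop out. Someone who habitually scores both items high could contribute to a correlation across all 32,000 pooled responses, but that habit contributes nothing to their own coefficient.

I would also consider the dependence among repeated answers, since thoughts can persist from one probe to the next. Two independent series that each drift slowly can show sizeable chance correlations, but these are equally likely to be positive or negative. If both had a probe-to-probe autocorrelation of about 0.4, the spread of coefficients would grow by roughly 15 to 20%, without moving its centre. To create a consistent association you would need something linking the ratings, such as a shared time trend or one answer anchoring the other, which your assumption of independence excludes. Your summaries also use one value per student, so you are not treating the responses as 32,000 independent observations.

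With no relationship present, 46 probes give individual coefficients a standard deviation of about 0.15, so values of ±0.3 will turn up occasionally. With 350 people per half, the standard error is roughly 0.008 for the mean and 0.010 for the median, or slightly more with persistence between probes.

You should expect the mean and median in both halves to fall very close to zero, usually within about ±0.02, with roughly half the students on either side. The halves should typically differ by about 0.01 and seldom by more than 0.03. They may well have opposite signs, which would still be agreement that there is no average within-person association.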